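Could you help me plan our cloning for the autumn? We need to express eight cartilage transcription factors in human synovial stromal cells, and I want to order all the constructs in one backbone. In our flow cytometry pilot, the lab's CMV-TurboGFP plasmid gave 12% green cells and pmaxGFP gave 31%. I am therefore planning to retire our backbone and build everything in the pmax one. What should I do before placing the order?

Choosing the backbone with more green cells is customary, but your pilot also changed the reporter. Although closely related, TurboGFP gives dimmer cells than pmaxGFP's protein, so fewer clear the gate even with equal delivery.

Before ordering, move your TurboGFP insert, including its translation start context, into the pmax backbone. Transfect equimolar amounts of both TurboGFP plasmids into your stromal cells on several days. Within each day, divide your vector's percent positive and intensity by the new plasmid's. Ratios near one support keeping your backbone. If they are consistently lower, test the promoter and intron first.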